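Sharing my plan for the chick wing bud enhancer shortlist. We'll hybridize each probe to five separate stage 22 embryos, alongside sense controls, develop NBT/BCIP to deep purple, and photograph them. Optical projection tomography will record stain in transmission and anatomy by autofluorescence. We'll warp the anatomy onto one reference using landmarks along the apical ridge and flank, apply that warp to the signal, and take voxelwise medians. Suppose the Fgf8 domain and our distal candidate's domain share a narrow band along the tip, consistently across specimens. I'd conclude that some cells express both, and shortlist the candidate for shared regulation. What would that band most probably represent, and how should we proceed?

Sense controls address nonspecific staining, and medians across five embryos should suppress an odd specimen or a random landmark error. Neither removes a displacement that recurs in every embryo. Since each probe goes into different embryos, the shared band exists only after registration, so I need to consider how each signal arrives there.

At stage 22, wing bud Fgf8 is confined to the apical ectodermal ridge, a thin epithelium directly over the distal mesenchyme. True coexpression therefore requires your candidate to be in the ridge. A purely mesenchymal domain would lie immediately beside it, and a shift of a few cell diameters would create a narrow overlap.

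Could the method produce that shift consistently? Deep NBT/BCIP precipitate absorbs both excitation light and autofluorescence, so heavily stained tissue can appear dim or missing in the anatomy scan. In Fgf8 embryos, that tissue is the very ridge you use for landmarks. In candidate embryos, it is the distal tip. The apparent outline can therefore retreat differently for each probe, and fitting it to the reference can drag mesenchymal signal outward into the ridge position. Optical blur and interpolation would broaden the contact further. All five specimens would share the bias, so the median would preserve it and make it look convincing.

I think the band most probably represents adjacent domains, Fgf8 in the ridge and your candidate beneath it, merged by imaging and registration. The candidate could still be expressed in both layers, but these maps would not establish that.

Before shortlisting it for shared regulation, do two-color fluorescent in situ hybridization in the same wing bud and examine thin confocal sections across the ridge with a nuclear stain. Keep it on that list only if ridge cells contain both transcripts. If its signal stops at the epithelial boundary, consider it instead as a possible responder to ridge FGF signaling.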